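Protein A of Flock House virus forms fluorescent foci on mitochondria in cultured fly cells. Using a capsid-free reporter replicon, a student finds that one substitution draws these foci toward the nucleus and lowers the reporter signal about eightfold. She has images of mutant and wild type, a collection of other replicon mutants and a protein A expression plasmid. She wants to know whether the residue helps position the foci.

**Which comparison does she need most?**

She needs preferably two equally impaired replicons with mutations in functionally separate regions, imaged beside her mutant, wild type and a polymerase-dead background control. Wild type alone cannot show what weak replication looks like. At the imaging time, she should confirm similar protein levels and similar replication, calculated as the late-to-input reporter ratio divided by wild type's ratio.

**How should she read the images?**

She should measure each focus's shortest distance to the nuclear outline in random positive cells, summarize per cell and repeat independently. If only her mutant shifts, low replication alone is insufficient to explain it. If the controls also shift, specificity remains unproven. Reduced focus counts are weaker evidence.

**Could the plasmid replace this work?**

No, although it is a useful addition. Certain hepatitis C NS5A mutants cluster from plasmids but not in replicons, and plasmid reports conflict for one that clusters during replication. Either outcome needs confirmation in replicating cells. That evidence varies among labs and concerns another virus, so she should compare both systems herself.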